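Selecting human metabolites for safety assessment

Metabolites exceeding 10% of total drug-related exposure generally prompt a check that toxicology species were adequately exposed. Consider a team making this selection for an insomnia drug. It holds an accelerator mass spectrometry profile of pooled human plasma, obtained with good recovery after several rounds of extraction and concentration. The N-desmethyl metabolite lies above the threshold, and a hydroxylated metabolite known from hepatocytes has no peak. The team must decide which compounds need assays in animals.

The selection is sound only if the profile represents the original plasma. During prolonged preparation, an N-hydroxymethyl metabolite can lose formaldehyde and become the N-desmethyl compound. The precursor then drops off the list, and the product gains its share. Recovery is unaffected when the product keeps the label, and LC-MS of that extract repeats the mistake. Minimally processed plasma must therefore be examined before the threshold is applied.

1. Set aside frozen aliquots before making pools.

2. Compile candidates and their possible degradation products from in vitro, animal and earlier clinical work. A glucuronide lacking its hydroxylated precursor justifies a search without proving that the precursor circulates.

3. Treat aliquots from across the profiled period with a single cold protein precipitation, omitting evaporation. Analyze them promptly by high-resolution LC-MS together with the full extract. Cover all candidates, including those 15.995 Da above and 14.016 Da below parent, and confirm retention times and fragmentation. This is the decisive step.

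4. Compare metabolite-to-parent signal ratios. A compound that vanishes with full processing points to a preparation artifact. Test conversion using blank plasma spiked with standard or incubate and prepared each way.

5. Where validated assays exist, calculate assay AUC divided by radioprofile AUC over matching intervals for product and parent. A clearly smaller quotient for the product suggests overestimation. Similar quotients still allow slight conversion, or conversion in both methods.

6. Describe a metabolite found only in fresh aliquots as circulating but unquantified, and regard the product's share as potentially combined. Before this check, say only "not detected in processed extracts."

Raw LC-MS signals cannot place either compound relative to 10%, because responses differ. That requires a calibrated, stability-controlled assay. The supporting evidence is confined to one drug and does not establish substantial inflation, so no standard correction can replace measurement.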